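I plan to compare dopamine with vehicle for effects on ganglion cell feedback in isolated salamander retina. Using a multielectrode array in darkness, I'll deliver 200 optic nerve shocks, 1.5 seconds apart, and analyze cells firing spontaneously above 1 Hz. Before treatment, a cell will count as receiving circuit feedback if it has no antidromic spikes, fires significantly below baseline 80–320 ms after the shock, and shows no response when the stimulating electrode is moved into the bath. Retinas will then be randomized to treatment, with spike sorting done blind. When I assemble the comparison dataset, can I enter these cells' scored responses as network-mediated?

We need to know whether anything other than input from other cells could silence these neurons after a shock. The obvious candidate is a cell's own antidromic spike, which could leave an afterhyperpolarization or reset its firing rhythm, but we have excluded cells with those spikes. Subthreshold polarization of the axon at the nerve will decay with distance and is a poor explanation for a pause hundreds of milliseconds later. Current spreading directly to the retina is addressed by the bath control, and darkness removes visual drive.

Next we check whether a pause is measurable. At 1 Hz, a 240 ms window over 200 shocks should contain about 48 spikes, with Poisson scatter of about seven, so substantial suppression is detectable even in our slowest cells. More than a second separates the end of that window from the next shock, and slow drift cannot readily create a dip locked to the stimulus. A few cells may qualify by chance and regress on retesting, but selection precedes randomization, so we expect that equally in both arms.

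Then we consider dopamine itself, since we classify cells before adding it. Could it recruit a previously unstimulated axon? Recruitment depends mainly on electrode geometry and axonal threshold out in the nerve, away from dopamine's retinal sites of action, and new fixed-latency spikes would be apparent in the recordings we are already sorting blind. Dopamine can also shift spontaneous firing and gap junction coupling. A shifted baseline affects how we interpret the size of a dip, but cannot supply a signal timed to the shock, while altered coupling is part of the network effect we want to measure. Vehicle retinas cover elapsed time and solution exchange.

None of these alternatives poses much risk to the classification. We can enter the responses as network-mediated and proceed as planned.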